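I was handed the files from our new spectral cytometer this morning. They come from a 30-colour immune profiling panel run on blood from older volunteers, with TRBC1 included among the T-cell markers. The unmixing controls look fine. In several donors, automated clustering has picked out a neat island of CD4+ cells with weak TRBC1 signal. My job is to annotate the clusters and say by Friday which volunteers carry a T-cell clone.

What makes those islands separate? If it is TRBC1 itself, their uniformity proves nothing, because the algorithm selected for it. TRBC1 used alone often gives spurious dim subsets in benign samples, and I cannot assume spectral detection changes that.

I will label them indeterminate, remove γδ cells and recluster without TRBC1. Then I need spare aliquots stained with TRBC1 and TRBC2 together. I will call a clone only where a population defined by other markers shows over 85% of one isoform. Donors I cannot retest will stay unresolved.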